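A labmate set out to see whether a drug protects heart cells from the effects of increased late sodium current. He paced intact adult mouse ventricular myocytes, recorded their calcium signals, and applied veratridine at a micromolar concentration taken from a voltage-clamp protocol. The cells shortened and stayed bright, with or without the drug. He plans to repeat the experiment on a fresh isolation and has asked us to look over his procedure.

Change the dose before repeating this. Voltage-clamp concentrations can exceed what paced cells need a hundredfold or more, causing overload beyond rescue. A few modified channels probably suffice because sodium builds up over successive beats and promotes calcium loading. Start around 20 nmol/L at 1 Hz, record continuously, and count transients between stimuli, which can appear within minutes. Decrease the dose if cells begin to hypercontract, and nudge it upward if none appear. Keep a dose that sustains events without killing cells. This starting value has limited support, so confirm it in your preparation.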